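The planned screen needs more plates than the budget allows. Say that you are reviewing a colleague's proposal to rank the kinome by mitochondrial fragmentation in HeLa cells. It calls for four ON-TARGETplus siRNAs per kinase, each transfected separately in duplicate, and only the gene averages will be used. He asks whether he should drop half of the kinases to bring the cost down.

The separate wells may be unnecessary. In HeLa kinome screens, one well containing all four siRNAs can score a gene at least as reproducibly as their separate average. Experience varies between laboratories, so have him run both layouts in duplicate on a random subset of kinases and correlate each with the mean of another supplier's independent siRNAs. A clear win for singles is a reason to keep them. If both track that reference and a bootstrap over genes rules out an important loss, he should keep every kinase, run duplicate pools, and retest hits with fresh sequences.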